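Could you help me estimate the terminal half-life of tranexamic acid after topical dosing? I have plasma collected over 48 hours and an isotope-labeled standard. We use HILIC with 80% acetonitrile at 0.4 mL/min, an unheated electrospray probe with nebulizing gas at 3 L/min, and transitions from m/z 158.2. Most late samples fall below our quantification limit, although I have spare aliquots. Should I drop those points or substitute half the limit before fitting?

First check whether you can remeasure those samples using the acetonitrile adduct at m/z 199.3. Your high gas and LC flows can drive almost all the signal into that ion, and declustering may not reverse this. Switching can lower the limit roughly sixfold. Dropping or substituting late points can distort the terminal slope.

1. Acquire on-column full scans, recording both ions while varying both flows. Evidence across instruments is thin, so this check matters.
2. Try 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and a 280 °C desolvation line.
3. If the adduct still dominates, fix those settings, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. Use area ratios to the labeled standard's adduct.
4. Compare slopes, matrix factors and early sample concentrations between precursors.
5. Calibrate down to the late concentrations, requiring accuracy within ±20% and CV at most 20% there.

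Then reassay, regress ln(concentration) on time over the terminal phase, and calculate half-life as −ln(2)/slope.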